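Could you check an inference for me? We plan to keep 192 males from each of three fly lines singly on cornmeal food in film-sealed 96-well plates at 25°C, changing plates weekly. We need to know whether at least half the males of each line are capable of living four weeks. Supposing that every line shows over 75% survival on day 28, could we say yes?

You are giving different lines one housing schedule, and a common setting understates whichever candidate it suits least. In sealed wells, condensed water appears to kill flies accidentally between weekly changes, and some strains suffer more than others. That is why lifespan comparisons call for fresh plates every 2–3 days, which helps sensitive strains where larger wells do not.

To mislead you, though, those extra deaths would have to push the result towards your conclusion. They can only lower survival, and you are asking whether survival clears a minimum. A line that exceeds 75% despite any losses to droplets has cleared it comfortably.

So keep the weekly changes. If the counts come out as you suppose, report that most males of all three lines can live at least four weeks.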